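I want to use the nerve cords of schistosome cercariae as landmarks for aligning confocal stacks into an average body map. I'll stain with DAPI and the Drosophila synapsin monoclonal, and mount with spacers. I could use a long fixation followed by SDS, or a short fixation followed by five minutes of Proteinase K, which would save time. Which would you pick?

One of your routes gains access by breaking down part of the sample. Treatments of that sort often carry off useful components too, and the result gives no sign that they were ever present. Something comparable happens when proteins are precipitated and unfolded to help them enter mitochondria: strongly targeted ones can enter less well, probably because their helper proteins have been removed.

For you, the supposed aid is the protease, and the useful component is the site your antibody recognizes. Cords could fade or seem to stop early, leaving you to align stacks on incomplete landmarks.

Take the first route. Synapsin staining in cercariae suffers from Proteinase K, probably because the epitope is digested, so weak cords would not justify more enzyme to improve penetration. Switching to tubulin is no escape, since brief digestion often removes its neural labeling while sparing flame cells. Fix for 2 hours in 4% formaldehyde, rinse, and give 20 minutes in 1% SDS in PBS, with no protease, before rinsing and blocking.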